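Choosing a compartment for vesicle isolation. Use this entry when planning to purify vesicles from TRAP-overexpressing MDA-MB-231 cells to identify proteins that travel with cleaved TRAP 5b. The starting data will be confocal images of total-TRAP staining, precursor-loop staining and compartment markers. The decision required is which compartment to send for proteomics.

Most people would pick the compartment with total-TRAP signal and no loop signal. In this line, however, that pattern occurs even without detectable 5b, so the whole protein list could be mislabeled.

1. Blot mock transfectants under reducing conditions to confirm precursor without detectable 5b.
2. Stain them beside overexpressers with each antiserum at matched settings, to test whether the pattern depends on cleavage.
3. Nominate a provisional 5b compartment only if well-stained mocks lack the pattern, since dim cells prove little.
4. If mocks share it or are unavailable, submit the sample as total-TRAP vesicles of undetermined isoform.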